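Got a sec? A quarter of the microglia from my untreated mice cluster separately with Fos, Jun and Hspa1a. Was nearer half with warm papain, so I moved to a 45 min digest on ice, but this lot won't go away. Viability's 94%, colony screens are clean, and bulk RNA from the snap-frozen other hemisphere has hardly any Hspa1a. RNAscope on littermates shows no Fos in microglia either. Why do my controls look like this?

Your mice are very likely fine, and the microglia are switching these genes on during the prep. The frozen hemisphere and RNAscope both point that way. Ice slows transcription without stopping it, and heat shock genes can still come on, so the 45 minute digest remains a suspect, though its share in your prep needs checking. Look too for a warm step on either side of it, such as room temperature Percoll, myelin removal, staining or an uncooled sorter. Next would be slow perfusion or dissection, then harsh trituration.

Perfuse with ice-cold buffer, chill the brain immediately, shorten the digest and keep everything at 4°C through to capture. Even on ice, add actinomycin D (5 µg/ml), triptolide (10 µM) and anisomycin (about 27 µg/ml) from dissection through digestion, ideally with the two transcription inhibitors in the perfusate too. If you only need microglia, gentle cold Dounce homogenisation is quicker and avoids enzymes altogether.

To find the step, take aliquots after dissection, digestion, cleanup and sorting from one prep without inhibitors, and run Fos and Hspa1a qPCR against frozen tissue. Enrichment itself can shift the signal, so include a parallel prep with inhibitors.

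If the cluster persists, use nuclei from snap-frozen tissue, accepting poorer detection of some microglial activation genes. For existing data, score the dissociation signature and check that your conclusions hold with and without those cells. Don't define the signature from warm versus cold alone, which misses genes induced equally in both. Avoid simply regressing it out, since your treatment may affect the same genes.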